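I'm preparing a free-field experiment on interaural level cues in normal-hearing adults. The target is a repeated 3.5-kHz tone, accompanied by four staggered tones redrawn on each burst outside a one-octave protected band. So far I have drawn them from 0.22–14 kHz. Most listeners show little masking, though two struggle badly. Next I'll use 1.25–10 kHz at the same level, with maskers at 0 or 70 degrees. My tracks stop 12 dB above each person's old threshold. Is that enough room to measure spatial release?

Your new range puts every random tone within a three-octave span around the target. That can stop the target from standing out, raising thresholds by roughly 20 dB where density predicts about 4 dB. Many tracks could hit your ceiling.

First subtract each person's quiet threshold. Expect the good listeners to lose most, while the two who struggle may change little. Next, place the four maskers within a third of an octave of 3.5 kHz, with level and timing unchanged. That threshold is your initial forecast for the narrow, co-located condition, so put starting levels and ceilings safely above it. Lacking that pilot, budget for 20 dB plus tracking room. The figure is only loosely established.

Interleave both ranges within listeners to check it, and add a version with equal tones per octave to isolate bandwidth. For each range, subtract the 70-degree threshold from its own 0-degree threshold. Small broadband release may simply reflect a floor. Even with strong masking, your high-frequency condition may yield little release.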